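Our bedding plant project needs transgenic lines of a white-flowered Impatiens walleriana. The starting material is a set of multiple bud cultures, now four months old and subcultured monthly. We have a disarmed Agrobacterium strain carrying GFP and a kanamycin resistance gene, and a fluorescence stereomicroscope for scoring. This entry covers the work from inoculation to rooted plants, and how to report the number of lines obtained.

A run with the customary two or three days of co-culture would show little or no GFP, and you might wrongly blame the cultivar or construct. These clusters need six to seven days with the bacteria. Nearly dry filter paper makes that possible by restraining overgrowth for up to ten days.

1. Cut clusters about 5 mm across, so that the explants are comparable.
2. Suspend the bacteria to an OD600 of 0.5 in half-strength MS with 30 g/L sucrose and 200 µM acetosyringone, pH 5.4. Acetosyringone induces the DNA transfer machinery.
3. Immerse the clusters for 30 minutes at room temperature. Pipette off the suspension, because leftover liquid encourages overgrowth.
4. **Put ten clusters in each 100 mm dish, on filter paper with only about 40 µL of inoculation medium and no agar.** This protects the tissue during the next step.
5. **Co-cultivate for six days at 24°C in darkness.** Watch for drying and overgrowth, but leave healthy plates in place on day three, since stopping then forfeits most of the transformation.
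6. Move the clusters directly to bud multiplication medium with 50 mg/L kanamycin to select shoots and 250 mg/L carbenicillin to suppress bacteria. Shoots take five to eight weeks.
7. Elongate under the same selection, then root at 35 mg/L kanamycin.
8. Check rooted plants for uniform fluorescence and confirm integration molecularly. Roughly a third of explants may fluoresce, but that is not the stable yield. Report at most one event per starting cluster, because its shoots may share an origin.

The timing rests on limited evidence, its cause is unknown, and the other settings are working values. For an unfamiliar cultivar or strain, compare three, five, six, seven and nine days, with four plates of ten each, and repeat. Score GFP, browning and overgrowth at a fixed time after inoculation, and adopt the shortest duration giving near-maximal expression and healthy regeneration.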